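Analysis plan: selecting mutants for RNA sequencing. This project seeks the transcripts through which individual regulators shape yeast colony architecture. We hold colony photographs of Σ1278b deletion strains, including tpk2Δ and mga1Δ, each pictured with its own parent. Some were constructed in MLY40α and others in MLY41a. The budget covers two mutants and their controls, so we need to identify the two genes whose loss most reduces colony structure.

Candidates will be ranked only on deletions in a verified RIM15⁺ background. MLY40α, unlike MLY41a, carries the RIM15 nonsense allele 1216G>T. It hardly alters the parent but strongly enhances tpk2Δ and mga1Δ. Ranking against parents could therefore spend our budget on double mutants and credit their expression changes to one gene.

1. We will sequence RIM15 in both parents and search available genome data for other stops and frameshifts. Heterozygous sites in their diploid will flag differences between them.

2. Deletions made in the affected stock will be relabeled as double mutants and rebuilt in verified MLY41a. Any MATα parent we need will have the allele repaired or crossed out, followed by sequencing.

3. Comparisons will share lineage, ploidy and mating type. Here MATα colonies are somewhat simpler regardless of RIM15, and diploids are mostly smooth.

4. Where mating types disagree, we will cross the RIM15⁺ knockout to a rim15Δ strain bearing another marker and dissect tetrads, recovering wild type, each single mutant and the double in both mating types.

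5. Several segregants per class will grow together on yeast extract and peptone agar with 0.5% glucose. Coded plates will be scored on day six.

6. Within each mating type, loss will be the wild-type mean score minus the mutant mean. We will infer synergy when the double mutant's loss exceeds the sum of the single losses. This test is approximate because scores are ordinal, and a full rim15Δ is typically more severe than the stop allele.

7. We will restore RIM15 in double mutants, expecting the milder single-deletion appearance to return.

The two largest losses with intact RIM15 will determine which strains go forward. Support for the interaction is qualitative and concerns TPK2 and MGA1, so we will not assume it explains discrepancies for other candidates.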